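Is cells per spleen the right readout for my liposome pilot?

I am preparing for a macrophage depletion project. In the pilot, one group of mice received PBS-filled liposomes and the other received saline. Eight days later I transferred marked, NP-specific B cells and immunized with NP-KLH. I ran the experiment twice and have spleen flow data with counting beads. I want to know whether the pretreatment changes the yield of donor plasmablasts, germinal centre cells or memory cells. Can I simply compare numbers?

Yes, compare the numbers.

The time to hesitate is when one group has had clodronate. That drug can leave the entire splenic B cell compartment much smaller, even with more than a week between dosing and immunization. If donor cells decline along with it, every subset looks poorly primed. In that setting you would express each subset as a percentage of the same spleen's B cells and present the general loss separately.

Your liposomes contained only PBS, so there is no clodronate-induced loss to account for. You are also asking about yield, which absolute counts measure directly. Here is how I would do it.

1. Apply the same live, singlet, B cell and donor gates to both groups. Draw the B cell gate widely enough to catch CD138-positive plasmablasts, whose CD19 is dimmer.

2. Divide beads added by beads acquired, and multiply by the events in each subset. Then scale to the whole organ. If you stained a fiftieth of the suspension, multiply by fifty.

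3. Work out total lymphocytes and B cells the same way, and graph them as routine quality control.

4. Take logs of the subset counts and fit pretreatment plus experiment, so that differences between your two runs are treated as block effects.

5. Show every animal, and give the liposome-to-saline ratio with its confidence interval. A wide interval in a small pilot does not establish that the vehicle is inert.

6. Add each subset's share of the donor population to show whether the balance of fates has moved.

When you start using clodronate, look at B cell totals afresh, because some labs see substantial loss and others do not. Include unimmunized recipients of each treatment then, to learn whether donor numbers follow the host pool. For this pilot, cells per spleen should be your main figure.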